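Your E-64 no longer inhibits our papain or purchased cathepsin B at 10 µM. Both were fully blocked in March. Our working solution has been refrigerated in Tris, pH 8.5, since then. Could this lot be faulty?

The working solution is a likelier culprit than the lot, which worked in March. E-64's epoxide degrades at alkaline pH, and months in Tris at pH 8.5 could inactivate it even when refrigerated.

1. Dissolve powder from the same lot at 10 mM in DMSO. Freeze aliquots at −20 °C and dilute on the day.
2. Activate papain at pH 6 with 2 mM fresh DTT and 1 mM EDTA for 10 minutes, since E-64 needs a reduced catalytic cysteine.
3. Preincubate for 30 minutes with 10 µM fresh E-64, old solution or vehicle, then add substrate.

If only the fresh solution inhibits, discard the old one. If both fail, try another lot or 10 µM leupeptin. Inhibition there points to the powder, so send us the lot number and results. Otherwise, check your no-enzyme blank for background signal.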